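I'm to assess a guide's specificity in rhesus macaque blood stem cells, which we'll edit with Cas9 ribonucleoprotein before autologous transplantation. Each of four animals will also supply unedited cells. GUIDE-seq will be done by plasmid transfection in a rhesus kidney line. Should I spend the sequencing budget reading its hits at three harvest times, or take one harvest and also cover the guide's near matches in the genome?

Natural variants masquerading as edits are the obvious worry in outbred animals, but each animal's unedited cells will expose those.

What bothers me more is letting a substitute write my shortlist. A follow-up confined to a screen's hits can remove its false alarms, but can never recover its omissions, however often I repeat it.

My substitute is the kidney line. Tag capture could miss rare breaks there, and stem cells might favour other sites, perhaps because chromatin, repair and delivery differ. Three clean harvests could then persuade me to transplant cells with edits I had never looked for.

In human primary cells, all the cell-line hits can be negative while sites nominated only by computation are measurably edited. That evidence is thin, and in macaques it's only a suspicion, but the second option tests it. I'll search the rhesus genome, allowing three mismatches in the 19 PAM-proximal bases, and add the GUIDE-seq hits. Then I'll deep-sequence the lot in stem cells edited at the transplant dose, against each animal's control, and check whether weak signals recur across animals.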